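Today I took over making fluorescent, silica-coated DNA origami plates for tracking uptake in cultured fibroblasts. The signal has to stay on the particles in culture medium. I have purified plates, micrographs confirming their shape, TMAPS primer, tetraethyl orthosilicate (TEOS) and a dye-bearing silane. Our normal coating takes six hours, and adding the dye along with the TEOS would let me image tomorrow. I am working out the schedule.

Adding them together would make a bulky silane compete with TEOS. TEOS probably builds the shell before much of its slower partner is incorporated, so a dye-rich feed would not guarantee a dye-rich coat. Even as the minor ingredient, TEOS can dictate a coating's properties. If I wanted degradability, I would replace it altogether with a larger dose of disulfide silane and wait longer. Here I want permanence, so I can keep it and separate the additions.

I will prime with TMAPS, coat for six hours with TEOS at 15-fold excess over nucleobases, and purify. Only then will I add the dye silane and incubate for three days. Cutting that short risks dye shedding in medium, so tomorrow's imaging must move.

I also need an identical reaction without DNA, since glowing silica aggregates could pass for plates. The competition mechanism is inferred, and findings across labs are inconsistent. Before using cells, I will incubate the product in medium and check on a gel that the fluorescence still travels with the origami.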